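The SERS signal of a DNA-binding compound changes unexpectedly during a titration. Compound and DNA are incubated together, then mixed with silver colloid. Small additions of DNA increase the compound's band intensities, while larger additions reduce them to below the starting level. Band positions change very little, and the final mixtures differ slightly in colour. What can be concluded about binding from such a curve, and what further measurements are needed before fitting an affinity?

The curve shows that DNA changes the SERS response, but it does not by itself establish binding, a binding mode or an affinity. Intensity depends on both how much compound reaches the silver and how the particles aggregate, and the colour differences suggest that aggregation is changing.

My best guess is that a little DNA improves clustering, by bridging particles or moderating aggregation caused by the compound. More DNA then keeps the particles apart, blocks the surface or holds the compound in solution. Only that last effect reports directly on binding. Unchanged band positions would fit a signal arising mainly from unbound compound, but they do not exclude binding.

If the compound is cationic and aggregates the silver without added salt, its signal can peak at an intermediate concentration, because too little forms few clusters and an excess gives poorer ones. Binding could then produce both the rise and the fall by lowering the free concentration through that optimum.

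I would make these measurements next:

- Record extinction spectra at each point, with a fixed delay after mixing, and repeat without compound. If extinction at the laser and Raman wavelengths tracks the signal, aggregation is probably a major contributor. Keep salt, pH and volumes constant, including the buffer added with the DNA.
- Repeat the titration with a reporter that adsorbs to silver but does not bind DNA. A similar rise and fall points to a colloid effect.
- Calibrate signal against compound concentration without DNA, from about 0.1 to 100 µM in the same buffer, since salt may shift or remove any peak. If the starting level lies above a peak, removing free compound by binding could itself cause the initial rise, and one intensity can correspond to two free concentrations.
- Separate free compound by equilibrium dialysis or ultrafiltration, checking membrane losses, and measure it in a DNA-free solution. This tests sequestration directly.

For the affinity, I would use an absorbance or fluorescence titration without silver, since the colloid can shift the equilibrium. Hold the compound constant, near or below the expected dissociation constant if sensitivity allows, and take the DNA to saturation. Fit a model that includes ligand depletion, using McGhee-von Hippel for long DNA, and state whether concentrations are in base pairs. Calorimetry is a good alternative if the optical changes are small. Fit the SERS data only if they agree with such an independent measurement.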